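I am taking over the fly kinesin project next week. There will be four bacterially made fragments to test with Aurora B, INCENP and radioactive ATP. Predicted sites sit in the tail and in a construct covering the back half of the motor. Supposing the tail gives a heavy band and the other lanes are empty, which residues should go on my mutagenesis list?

I can't let the tail settle this. Brightness doesn't measure importance, and a blank fragment can label well once shortened. That rests on a single worm kinesin fragment pair, so I'll check ours directly.

I'll trim the motor construct around its predicted sites and run both versions together, equally loaded, with a known substrate and kinase-dead, tag-only and no-substrate controls. If both stay blank while the known substrate labels, the region merely drops in priority. If the trimmed version labels, I'll identify the residue and list it beside the tail sites, as a candidate until native protein confirms it.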